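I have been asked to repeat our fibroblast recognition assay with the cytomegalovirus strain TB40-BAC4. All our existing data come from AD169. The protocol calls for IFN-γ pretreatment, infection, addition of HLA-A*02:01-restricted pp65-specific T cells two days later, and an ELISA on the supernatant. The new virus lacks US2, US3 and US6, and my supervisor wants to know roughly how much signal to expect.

I should warn her that there may be none above background, despite the pretreatment and the missing genes. AD169 probably outpaces evasion by delivering so much pp65. With a smaller supply, the remaining US11 seems able to suppress presentation by day two, so I cannot just scale our old values down. I will assay these supernatants undiluted, beside uninfected, peptide-loaded and AD169 controls. Other groups have mixed results, and continuous co-culture with engineered T cells can give a response. To learn what holds here, I will change addition time, virus dose and effector one at a time.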